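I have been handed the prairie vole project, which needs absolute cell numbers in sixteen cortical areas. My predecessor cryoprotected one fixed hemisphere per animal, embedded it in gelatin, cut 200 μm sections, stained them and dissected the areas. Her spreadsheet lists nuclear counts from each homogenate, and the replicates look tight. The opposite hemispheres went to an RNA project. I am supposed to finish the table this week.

Cortex that is sectioned and divided into many pieces can yield about 25-30% fewer nuclei than cortex homogenized whole, even when nothing is washed and every visible scrap is collected. Her tight replicates only tell me that she sampled the surviving nuclei consistently.

Ideally I would count each vole's opposite cortex intact, matching borders and white matter, and multiply its regional counts by F = intact total / regional sum before averaging. That tissue is gone.

These brains are roughly mouse-sized, though, and the preparation resembles the mouse workflow for which a factor near 1.4 applies. I will multiply by 1.4, show a range of at least 1.25-1.6 times the raw count, and label the values as estimates using a borrowed factor. The raw counts will stay in the table.

That factor has little evidence behind it, so I will request a few more voles for paired calibration. I must also state that I assume equal proportional loss everywhere. Each area's percentage stays the same, and any selective loss stays hidden.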